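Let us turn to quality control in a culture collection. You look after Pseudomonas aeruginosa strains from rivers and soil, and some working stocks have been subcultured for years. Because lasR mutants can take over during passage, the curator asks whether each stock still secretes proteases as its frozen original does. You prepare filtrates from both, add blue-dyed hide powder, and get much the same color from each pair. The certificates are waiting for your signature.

Before you sign, ask what that color proves. It shows that something in the tube digests hide. In some strain backgrounds, hide digestion carries on after LasR function has gone, so a changed stock can match its original. Even a textbook result from your reference mutant would only show that the test works in that background.

What you need is a change of substrate. Match the filtrates for harvest density, and test each on skim milk agar and with Elastin-Congo Red. Milk clearing reports on several LasR-regulated enzymes, while elastin mainly reports on LasB. Convert both readings to relative activity using dilutions of wild-type filtrate. If LasR has been lost, expect most of each activity to disappear.

Draw your cutoffs between known proficient and deficient controls. Pass a stock that retains both activities, flag one that is low in both, and repeat mixed results. A deep blue hide tube never rescues a flagged stock.

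The evidence here is narrow, and environmental strains may behave differently, so check your conclusions by sequencing lasR in some passed and flagged stocks.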